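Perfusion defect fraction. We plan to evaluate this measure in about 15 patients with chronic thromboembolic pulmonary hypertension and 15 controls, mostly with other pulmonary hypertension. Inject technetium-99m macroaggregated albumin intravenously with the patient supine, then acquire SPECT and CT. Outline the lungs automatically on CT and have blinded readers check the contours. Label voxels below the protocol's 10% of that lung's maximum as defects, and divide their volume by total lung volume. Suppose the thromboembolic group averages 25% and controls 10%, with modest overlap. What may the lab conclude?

Albumin particles lodge in proportion to blood flow, so voxels below 10% of maximum represent severely underperfused lung. The cutoff is somewhat arbitrary, which would matter if it had been picked afterwards to maximise separation. Here it is fixed by protocol and applied equally to both groups. Other cutoffs would change the percentages without undoing the result at this one, and a 15-point gap fits the segmental obstruction expected in thromboembolic disease.

The lab may conclude that, at the 10% threshold, defect fraction is substantially higher in chronic thromboembolic pulmonary hypertension than in these controls and distinguishes the groups reasonably well in this small sample, although some individuals overlap.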